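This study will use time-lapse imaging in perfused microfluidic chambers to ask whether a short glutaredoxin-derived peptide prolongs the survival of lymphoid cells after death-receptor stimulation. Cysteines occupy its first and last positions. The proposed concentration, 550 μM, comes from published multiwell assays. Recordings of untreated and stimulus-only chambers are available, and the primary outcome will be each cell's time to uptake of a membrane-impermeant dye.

Terminal chemistry will be verified before any survival curves are compared. Matching the sequence is insufficient, because such a peptide can be protective with capped ends and severely toxic with free ones, whichever instrument records the deaths.

Each lot's certificate will be checked against the source methods. The primary analysis will use only N-acetylated, C-amidated material, marked Ac- and -NH2. Lots marked H- and -OH will be analyzed as a separate compound, expected to shorten survival at 550 μM.

That expectation has little published support, so unstimulated chambers will first receive each available form at 10 to 600 μM, with the planned medium, flow, density and duration. Endpoint live-cell counts will be converted to viability as 100 × (treated − blank)/(untreated − blank), using cell-free chambers as blanks. Doses below roughly 90% will be excluded from protection testing.

Reduced, capped peptide will then enter with the stimulus, alongside a capped serine analog and reductant-matched controls. Endpoint ATP will also be measured, since later dye entry alone may reflect only postponed death.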